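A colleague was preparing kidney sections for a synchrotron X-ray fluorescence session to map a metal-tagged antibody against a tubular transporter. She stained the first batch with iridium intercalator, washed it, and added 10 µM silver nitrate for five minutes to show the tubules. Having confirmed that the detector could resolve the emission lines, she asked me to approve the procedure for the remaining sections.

I advised removing the silver step. Resolving the emission lines does nothing to stop the stains precipitating together, and even this dilute silver can produce flakes containing both metals. Such flakes corrupt the outline and can pass for nuclei. Clearly visible tubules would not exclude them, and ignoring the silver map would leave the iridium map contaminated. She should replace the first batch with fresh sections stained with iridium and no silver, adding tagged cytoplasmic, membrane and matrix antibodies whose combined channels will outline the kidney tissue.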